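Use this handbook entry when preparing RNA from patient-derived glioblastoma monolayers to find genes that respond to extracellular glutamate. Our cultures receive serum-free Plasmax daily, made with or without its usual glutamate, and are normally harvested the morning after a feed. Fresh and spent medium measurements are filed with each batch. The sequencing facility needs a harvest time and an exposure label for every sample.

Labelling next-morning cells "100 µM glutamate" probably misstates their exposure. They can clear it in about 3 hours, leaving both groups nearly without it for 21.

1. Assay medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, because labs report mixed results and day-old medium may reveal only the amount supplied.
2. Include cell-free wells to correct for background changes.
3. Divide starting concentration by the early hourly fall to estimate when exposure ends.
4. Harvest before then and record the measured concentration, so that labels reflect actual exposure.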